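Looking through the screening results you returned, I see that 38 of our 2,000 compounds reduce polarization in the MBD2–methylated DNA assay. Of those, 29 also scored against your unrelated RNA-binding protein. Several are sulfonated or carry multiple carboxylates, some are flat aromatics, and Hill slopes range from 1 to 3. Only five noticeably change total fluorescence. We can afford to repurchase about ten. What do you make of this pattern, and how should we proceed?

Most of these look like nonspecific inhibitors of nucleic acid binding, which is common with basic proteins such as MBD2. I would set aside the 29 shared hits and concentrate on the other nine, accepting that none may survive.

There are probably several mechanisms at work:

- The sulfonates and polycarboxylates likely mimic the phosphate backbone, which would explain their activity against both proteins.
- The flat aromatics may bind the probe. They should lose potency when you add unlabelled, unmethylated DNA.
- Slopes of 2 to 3 raise suspicion of aggregation, which usually weakens with 0.01% Triton X-100.
- The five that change total fluorescence may be optical artifacts. Read them alone and with probe but no protein.

Before buying, use leftover library stock to run duplicate eight-point curves on the nine against both proteins, then repeat with detergent and with as much competitor DNA as the window tolerates. Keep both assays at a similar fraction bound, around 50 to 70%, since excess protein in the counterscreen can create false selectivity. Rescue any shared hit that proves about tenfold more potent against MBD2.

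Repurchase up to six or seven survivors, favoring distinct scaffolds, slopes near 1, unchanged fluorescence and curves that plateau at the free probe value. Save the remaining money for analogs. Check identity and purity by LC-MS and retest from fresh powder, because degradation products and metal contaminants can account for activity in old stocks.

Confirm inhibition by gel shift, using unlabelled methylated duplex as the positive control, then look for direct binding to MBD2 by SPR or, ideally, protein NMR. A dye displacement assay will help exclude DNA binders, which can pass an RNA counterscreen and still look convincing on a gel.

If nothing survives, that would be unsurprising for 2,000 compounds against this kind of interface. I would move to a larger library or a fragment screen rather than optimize the promiscuous hits, including detergent and competitor DNA in any future polarization screen.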